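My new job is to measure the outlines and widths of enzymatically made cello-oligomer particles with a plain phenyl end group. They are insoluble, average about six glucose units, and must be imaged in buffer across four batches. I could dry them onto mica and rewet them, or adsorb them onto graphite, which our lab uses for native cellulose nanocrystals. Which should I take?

The case for graphite is that it should grip. But gripping a particle doesn't guarantee showing it faithfully, since the contact might rearrange its chains or select a subpopulation. Success with native crystals says little about assemblies of very short chains.

The close p-nitrophenyl relative makes me wary. It gives rigid sheets on mica, but soft, rounded features on graphite, tracked too badly to analyse. Because the heights agree to about 0.5 nm, checking thickness doesn't expose the problem. If phenyl chains follow suit, which is only a suspicion, I'd collect four batches of meaningless widths.

Mica is therefore my first choice, though with a new end group I'll run one batch on both supports before committing. The working recipe is 60 µL at 4 mg/mL in water, spread on 1 cm² of fresh mica, dried for 16 hours, rinsed, and rewetted with 50 mM sodium acetate, pH 5.0. Whether drying alters the particles is unknown, so I'll report that step. If isolated sheets hold their outlines on rescanning, all four batches go on mica.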